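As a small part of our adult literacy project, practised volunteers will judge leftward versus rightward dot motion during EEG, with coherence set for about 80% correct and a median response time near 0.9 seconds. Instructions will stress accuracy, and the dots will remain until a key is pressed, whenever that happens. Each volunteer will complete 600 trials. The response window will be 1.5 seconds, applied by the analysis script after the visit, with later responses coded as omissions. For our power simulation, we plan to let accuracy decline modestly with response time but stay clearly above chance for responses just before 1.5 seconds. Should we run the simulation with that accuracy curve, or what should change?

What matters is how a decision ending at 1.4 seconds differs from one ending at 0.9. Allowing roughly 0.4 seconds for sensory and motor delays, these represent about one second and half a second of evidence gathering. A decision taking twice the median is an ordinary member of the slow tail.

Accuracy could plunge near a cutoff if people guessed to beat it. Your volunteers, however, never encounter one. The dots stay on, the instructions favour accuracy, and the limit is imposed after they have left, so even 600 trials cannot teach them that 1.5 seconds is special. Any self-imposed impatience should act gradually.

Some decline is still reasonable. With constant evidence quality and fixed decision thresholds, simple accumulation gives the same accuracy at every response time. When evidence quality varies, the weaker trials collect in the tail. Your 80% corresponds to log odds of about 1.4, and losing a quarter to a half of that would leave roughly 74% to 67% correct. Reaching chance would require late responses to carry almost no information about direction. Lapses and fatigue will contribute a few such trials, but are unlikely to dominate that part of the distribution in practised observers with the stimulus still visible.

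The script might turn something like a tenth to a fifth of trials into omissions, depending on the spread of response times. That leaves around 500 per person, and removing later responses cannot change the accuracy of those just inside the window.

Run the simulation with the accuracy curve you propose. I am confident that a modest decline, remaining clearly above chance just before 1.5 seconds, is the appropriate assumption for this design.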